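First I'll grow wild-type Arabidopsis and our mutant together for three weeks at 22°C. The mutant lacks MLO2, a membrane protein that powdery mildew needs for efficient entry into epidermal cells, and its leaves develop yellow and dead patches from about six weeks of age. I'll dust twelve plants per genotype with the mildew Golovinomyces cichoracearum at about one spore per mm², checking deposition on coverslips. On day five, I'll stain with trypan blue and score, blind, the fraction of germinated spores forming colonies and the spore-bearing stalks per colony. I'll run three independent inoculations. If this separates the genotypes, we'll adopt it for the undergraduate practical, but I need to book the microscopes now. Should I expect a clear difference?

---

The yellow and dead patches could confuse the scoring, because trypan blue stains dead plant cells as well as fungus, and mildew needs living tissue. But these plants are inoculated at 21 days and stained at 26, more than two weeks before the patches appear at about 42. Lesions are therefore unlikely to obscure colonies or account for their absence.

Redundancy is my next thought. Arabidopsis also has MLO6 and MLO12, and complete resistance requires losing all three genes. MLO2 is the major contributor, though, and its loss alone substantially reduces entry and spore production by Golovinomyces cichoracearum. I would expect some colonies on the mutant, but far fewer than on wild type, and a scored fraction captures that partial resistance well.

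Is one spore per square millimeter too sparse? A young leaf of 50 to 100 square millimeters would receive roughly 50 to 100 spores, so even one leaf from each of twelve plants gives hundreds of germinated spores per genotype in each inoculation. Plant-to-plant variation will matter more than counting error, and twelve plants across three inoculations should comfortably resolve a large effect. Sparse spores also keep colonies mostly separate, which is what allows stalks to be assigned to them. Uneven dusting is checked by the coverslips, and counting only germinated spores removes most variation in inoculum viability.

That leaves the timing. At 22°C, entry happens within about a day, hyphae spread over the following days, and wild-type colonies are producing stalks by day five. Spores that fail to enter can't feed, so they remain as short germlings and won't catch up. Both measures should be readable on the chosen day.

I am confident you should expect a clear difference, with a smaller fraction of germinated spores forming colonies on the mutant and very likely fewer stalks per colony. Go ahead as planned and book the microscopes.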